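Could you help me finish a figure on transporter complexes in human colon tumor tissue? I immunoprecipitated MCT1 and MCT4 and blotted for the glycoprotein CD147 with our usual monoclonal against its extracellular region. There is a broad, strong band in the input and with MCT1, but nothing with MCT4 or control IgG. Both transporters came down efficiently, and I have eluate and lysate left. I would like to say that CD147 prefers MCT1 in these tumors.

First test the MCT4 precipitate with antibodies to other parts of CD147. The transporters could carry differently glycosylated pools, and your monoclonal might see only one. A strong input does not show that the MCT4-bound pool is detectable.

1. Choose two antibodies with well-separated epitopes away from likely glycosylation sites, including one against the cytoplasmic tail. This matters most.
2. Split each reduced eluate across three blots, one for each new antibody and one for your monoclonal. Include input and IgG precipitate, and use secondaries that avoid comigrating IgG chains.
3. Accept association when both new probes reproducibly exceed IgG. Call it undetectable only if all three fail despite good transporter capture.
4. For each precipitate, divide the unsaturated monoclonal signal by the tail signal. If the ratios differ, reload to equal tail signals to exclude simple sensitivity differences.
5. Compare PNGase F and mock digests of denatured precipitate.

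The evidence for this problem is thin and comes from another protein. Recovery of your missing band after digestion would support masking by sugars, whereas a size shift only shows glycosylation.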